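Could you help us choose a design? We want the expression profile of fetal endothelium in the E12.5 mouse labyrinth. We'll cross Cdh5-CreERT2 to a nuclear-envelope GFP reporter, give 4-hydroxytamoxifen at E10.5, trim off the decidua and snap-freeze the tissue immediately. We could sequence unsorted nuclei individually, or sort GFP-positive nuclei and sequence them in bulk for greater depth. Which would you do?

The usual concern is stress transcription during enzymatic digestion, but taking nuclei from snap-frozen tissue avoids that.

I'm more interested in the bulk design's reliance on one tag to settle identity in an unusual organ. A tag that is selective in familiar tissues may be shared by local cells elsewhere, whose properties then get assigned to the target. In the mouse tongue, for instance, Langerin-positive dendritic cells carry the standard macrophage marker CD64, so their work can be credited to macrophages.

Here, tagged trophoblast nuclei would enter your pool, and you might report their nutrient transporters as a speciality of placental endothelium.

There's good reason to suspect this. With the Ai14 reporter and your timing, the driver marks sinusoidal giant cells and MCT1-positive syncytiotrophoblast I beside maternal blood, as well as fetal endothelium and roughly 70% of hematopoietic progenitors. It spares MCT4-positive layer II. Trophoblast Cdh5 expression is the likely explanation. Your reporter may recombine less readily, so its pattern needs checking.

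I'd sequence nuclei individually and identify endothelium by several genes, such as Cd34 and Emcn, without relying on Cdh5 or GFP. Before any bulk sort, stain sections for MCT1 and MCT4, with CD34 on adjacent ones, and look by confocal microscopy for green nuclei on the maternal side of the MCT4 band.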